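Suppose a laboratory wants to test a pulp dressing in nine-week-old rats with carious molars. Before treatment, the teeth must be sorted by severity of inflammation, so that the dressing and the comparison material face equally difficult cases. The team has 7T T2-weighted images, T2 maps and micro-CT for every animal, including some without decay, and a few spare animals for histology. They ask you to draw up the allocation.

Your allocation can only be as good as your severity grades, and sorting from dimmest to brightest would scramble them. Healthy horns are nearly always bright at this age. Moderate caries looks similar, deeper inflammation enlarges the bright area without measurably lifting its peak, and the worst tissue turns dark. You could end up filing the sickest teeth as the mildest.

Begin with micro-CT, and label each lesion as reaching middle-third dentin, inner-third dentin or pulp. Any scans taken before six weeks would need separate handling, because the root apices may still be open.

Second, learn the normal outline of horn brightness from the sound nine-week-olds.

Third, and this matters most, page through adjacent slices and grade the pattern. If only the horn is bright, write "indistinguishable from normal." If brightness extends further through the crown's pulp, suspect spreading inflammation. If a dark zone borders an exposure, suspect severe inflammation, although the remaining pulp may heal once that zone is removed.

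Fourth, calculate a ratio: maximum pulp intensity under the lesion over maximum deep masseter intensity in the same slice. We use maxima because a little stray dentin pulls a mean down. Draw locally, so that bright neighbors cannot conceal a dark zone, and use the T2 maps to confirm that the muscle is stable across animals.

Fifth, if you need a numerical boundary for spread, try the fraction of coronal pulp above a muscle-normalized threshold. Take both the threshold and the normal range from sound controls, and treat the measure as unvalidated.

Now test your rule, since the evidence behind it is thin. Held-out sound teeth should be negative. In the spare animals, expect CD43- and CD68-positive cells to be missing from sound horns, to follow the spreading brightness and to crowd the dark zones, where you should also find MMP9.

Only then randomize within each combination of lesion depth and MRI pattern.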